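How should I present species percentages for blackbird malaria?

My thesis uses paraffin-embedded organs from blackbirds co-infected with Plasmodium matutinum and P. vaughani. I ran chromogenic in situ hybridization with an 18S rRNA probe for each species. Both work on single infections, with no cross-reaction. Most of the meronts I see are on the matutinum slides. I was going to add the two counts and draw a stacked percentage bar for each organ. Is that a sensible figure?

Best answer: Your bars need room for a third segment, the meronts that neither probe labelled. A probe can pass both your controls and still miss parasites in co-infected tissue. Scaling the two counts to 100% erases those misses and exaggerates whichever species stains more reliably.

Recut every block in this order: matutinum probe, Plasmodium genus probe, vaughani probe, H&E. A few representative birds won't do, because the shortfall comes and goes. Count meronts per unit area in matching regions, leaving out blood stages, to get M, G and V. Plot M/G, V/G and the unassigned fraction, 1 − (M + V)/G.

Suppose G were 60, M were 21 and V were 3. Your bar would show about 88% matutinum, yet 60% of the meronts would be unidentified, and its share could be anywhere from 35% (M/G) to 95% (1 − V/G). Call it predominant only if the lower limit clearly exceeds half. These limits assume that the genus probe detects both species equally and that no third is present.

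Wherever M + V matches G within the scatter of repeated genus sections, your original percentages are reasonable.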